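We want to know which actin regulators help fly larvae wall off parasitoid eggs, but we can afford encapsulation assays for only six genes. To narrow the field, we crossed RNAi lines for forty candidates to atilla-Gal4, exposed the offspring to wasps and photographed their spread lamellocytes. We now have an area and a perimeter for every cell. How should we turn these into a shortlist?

Work backward from what produces an outline. Shape depends on the protein remaining, and RNAi only reduces new synthesis. Ignoring dilution, even perfect silencing leaves a fraction 0.5^(t/h), where t is silencing time and h is protein half-life. Lamellocytes form within about two days, so stable proteins can outlast a late knockdown. Because atilla-Gal4 starts during differentiation and is comparatively weak, your ranking could discard important genes.

You therefore need expression that begins in precursors and continues afterward. Tep4-Gal4, known as a progenitor driver, provides this and is stronger than atilla-Gal4 in lamellocytes themselves. That ranking rests on reporter brightness, and the timing benefit remains an inference.

Repeat the crosses with Tep4-Gal4, using two hairpins per gene and luciferase RNAi as the baseline. Require stellate cells from frl, Rac2 or Cdc42 RNAi, since WAVE or Arp2/3 knockdown leaves lamellocytes looking normal. Rank genes by change in circularity, 4π × area / perimeter². Before discarding one, stain for protein loss in lamellocytes beside spared plasmatocytes. Then let encapsulation assays decide which hits affect immunity.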